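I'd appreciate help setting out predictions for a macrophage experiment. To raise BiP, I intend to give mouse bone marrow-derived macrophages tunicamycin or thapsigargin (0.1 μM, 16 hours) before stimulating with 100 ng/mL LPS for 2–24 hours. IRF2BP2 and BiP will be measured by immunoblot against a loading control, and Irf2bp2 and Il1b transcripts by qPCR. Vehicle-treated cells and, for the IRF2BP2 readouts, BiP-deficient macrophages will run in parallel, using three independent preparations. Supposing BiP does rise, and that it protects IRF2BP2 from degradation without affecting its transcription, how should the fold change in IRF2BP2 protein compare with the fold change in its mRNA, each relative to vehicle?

Your longest samples will have been under ER stress for 40 hours if the drugs stay in, which raises the question of cell death. However, 0.1 μM tunicamycin is only about 0.08 μg/mL, a mild dose. Thapsigargin is harsher at that concentration and may cost you cells at the late times. To overturn your prediction, death would have to shift IRF2BP2 protein relative to both the loading control and its own transcript. Detached cells are mostly washed away, both readouts are normalised to the remaining material, and proteolysis in dying cells is unlikely to mimic stabilisation. Agreement between the two drugs at 2–6 hours of LPS would make death a poor explanation.

The protein fold change should therefore exceed the mRNA fold change. Irf2bp2 mRNA should stay near 1 relative to time-matched vehicle, while protein rises above 1. If LPS drives IRF2BP2 degradation, this may appear as a smaller decline from baseline. In BiP-deficient macrophages, the gap between protein and mRNA should shrink or disappear.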